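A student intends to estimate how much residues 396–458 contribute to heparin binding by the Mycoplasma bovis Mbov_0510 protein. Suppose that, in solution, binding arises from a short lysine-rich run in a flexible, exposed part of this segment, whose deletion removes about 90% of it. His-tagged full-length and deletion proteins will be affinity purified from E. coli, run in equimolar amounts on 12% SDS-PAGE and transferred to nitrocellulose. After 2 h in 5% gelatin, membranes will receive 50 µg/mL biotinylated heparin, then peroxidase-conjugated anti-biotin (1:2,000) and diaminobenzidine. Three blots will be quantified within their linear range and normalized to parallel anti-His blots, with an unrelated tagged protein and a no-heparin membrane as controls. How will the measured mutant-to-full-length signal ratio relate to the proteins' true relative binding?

Let's write down what we measure: heparin signal per unit of His signal for the mutant, divided by the same quantity for the full-length protein. In solution, the corresponding binding ratio is about 0.1, so we ask what could affect the two lanes unequally.

Unfolding comes first. SDS could destroy a site assembled from distant residues, but our site is a short lysine run that is already flexible and exposed. It has no fold to lose, and SDS is largely removed during transfer and blocking. Unfolding could also uncover basic stretches in both proteins, and that added signal would not cancel. If it equalled a quarter of the true full-length signal, we would get 35/125, or 0.28. However, heparin needs clustered positive charge, buried regions are mostly hydrophobic, and nothing here suggests a second such cluster. A small contribution is plausible, but one rivalling the real site is unlikely.

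Next, the mutant is 63 residues shorter, roughly 7 kDa, so it could transfer or be retained differently. The parallel anti-His blots experience the same size effect, and each protein carries the same tag, so this largely cancels. The unrelated tagged protein and the no-heparin membrane reveal background from the tag and detection reagents.

Finally, 50 µg/mL heparin is roughly 3 µM, depending on chain length. That could fill weak residual sites more than a lower concentration would, while washing preferentially strips those same sites. These effects could shift the exact percentage, and mean we are not measuring an affinity constant, but they would have to be severalfold to obscure a tenfold loss.

We should therefore expect a normalized ratio of roughly 0.1, reasonably tracking the true relative binding. The blot should correctly show that residues 396–458 account for most of the binding, with 90% treated as an approximate figure.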